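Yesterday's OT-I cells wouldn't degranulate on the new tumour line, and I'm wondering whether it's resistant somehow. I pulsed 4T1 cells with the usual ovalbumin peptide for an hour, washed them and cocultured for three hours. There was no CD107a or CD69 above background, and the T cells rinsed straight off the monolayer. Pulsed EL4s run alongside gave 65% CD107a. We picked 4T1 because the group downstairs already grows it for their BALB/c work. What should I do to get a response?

Switch to an H-2b target, because 4T1 cannot present this peptide to OT-I cells. It comes from BALB/c mice and is H-2d, whereas the OT-I receptor needs the ovalbumin peptide on H-2Kb. That explains the missing CD69, CD107a and adhesion, and your EL4 result shows that the T cells and peptide are fine.

For an adherent line, use MC38 or B16-F10, or E0771 if you want a mammary tumour. B16 has very little class I at rest, so give it 10 to 20 ng/ml mouse IFN-gamma for 24 hours first. Pulse with 1 µM peptide for an hour at 37°C, wash three times and coculture at about 1:1 for three to four hours, with CD107a antibody present throughout. Keep pulsed EL4s as the positive control and unpulsed tumour as the negative. Staining with 25-D1.16, which recognises this peptide bound to Kb, will confirm loading on any new line.

If the project needs 4T1 itself, transfect or transduce it with H-2Kb, sort the positive cells and pulse as usual. More peptide, IFN-gamma or ovalbumin expression won't help without Kb. For work in BALB/c mice, a matched system such as Clone 4 T cells with HA-expressing 4T1 is better, since Kb would be an alloantigen there.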